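An entomologist freezing a feeding aphid would naturally aim the liquid nitrogen straight at it. But the stream tends to knock the insect off and pull out its mouthparts, which were meant to mark the leaf cell it had reached. Pouring on the leaf's opposite face shields it. In general, a liquid added to record a position can disturb whatever marks that position.

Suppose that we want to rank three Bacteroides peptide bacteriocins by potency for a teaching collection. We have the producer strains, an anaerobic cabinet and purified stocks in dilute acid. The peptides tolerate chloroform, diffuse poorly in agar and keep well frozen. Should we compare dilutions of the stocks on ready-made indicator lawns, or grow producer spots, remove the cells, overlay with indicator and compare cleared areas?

The second method sends liquid over material that has barely entered its support, and anything so exposed may travel. The molten agar corresponds to the nitrogen, and the peptide to the mouthparts. Displaced peptide, however, can still act where it lands, so a widely smeared one could be ranked too high. Nor can we pour from the other side, since the indicator must meet the peptide.

Overlays apparently do sweep some of these bacteriocins along, giving streaks and detached patches, sometimes far from the producer. Such clearing can be real activity, but its area doesn't measure potency and its position doesn't identify its source. Choose the first method. Let the overlay solidify, spot about 5 µl of each serial dilution, and compare the lowest inhibitory concentrations. Include the solvent alone, because even mild acid can inhibit growth.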